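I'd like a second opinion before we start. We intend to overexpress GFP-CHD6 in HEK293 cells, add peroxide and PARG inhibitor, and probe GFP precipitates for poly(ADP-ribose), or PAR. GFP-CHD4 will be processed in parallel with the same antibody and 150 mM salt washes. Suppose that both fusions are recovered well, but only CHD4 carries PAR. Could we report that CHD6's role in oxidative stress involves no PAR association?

Most people would first suspect the PAR antibody, but a signal with CHD4 would show that it works.

What that control can't vouch for is a ligand made in a different dish, under the influence of a different bait. An overabundant protein can quiet the response that creates its partner, and then the partner's absence from the beads merely reflects its scarcity in the cell.

Your two dishes differ in just this respect. PAR induction survives extra CHD4 but is strongly reduced by extra CHD6, and blocking PARG cannot restore what wasn't synthesized. You would risk publishing a false negative with a convincing control beside it.

So establish first whether the CHD6 cells have PAR to offer. Blot their total lysate against GFP-only cells after an hour of 5 µM PARG inhibitor, with and without 1 mM peroxide. If induction fails, load streptavidin-agarose with biotin-PAR or free biotin, incubate each with 2 mg of untreated-cell extract for two hours at 4°C, wash, and blot for GFP. Keep CHD4 as the positive control, since it now meets the same polymer, and add GFP alone. CHD6 retained only on PAR beads would show association, though possibly through a bridging protein.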